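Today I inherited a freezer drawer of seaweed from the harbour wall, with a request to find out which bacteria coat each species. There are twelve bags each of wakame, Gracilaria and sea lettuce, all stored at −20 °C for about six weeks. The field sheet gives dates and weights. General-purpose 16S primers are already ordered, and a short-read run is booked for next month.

Ordinarily I would reach for swabs and PowerSoil, but swabbing injures the algal surface, and these primers will copy the chloroplast DNA that comes out. Grinding would release inhibitors as well. What I need most is to get intact bacteria away from the host before extraction, and freezing does not rule that out.

I'll thaw the fronds, trim away holdfasts and growth zones, and divide 1.5–5 g into matching pieces. Buffer alone dislodges little, so I'll immerse them in sterile phosphate-buffered saline with 1% BFR Peroxyvir for its detergents and enzymes. If I must buy something else, I'll test it first, because any bacteria it lyses will lose their DNA to the discarded liquid.

The tubes get two hours of shaking at 25 °C and 180 rpm, then 15 minutes at 300 × g to settle algal material. I must keep the supernatant. That gets 10 minutes at 10,000 × g and 4 °C, giving the pellet I want.

I'll skip bead-beating kits, which tend toward more chloroplast reads and less consistent profiles. GeneJET Genomic is my starting point for Gracilaria and sea lettuce. Wakame is an alginate-rich kelp, so it gets QIAamp Fast DNA Stool. A barely detectable yield is acceptable there, provided the inhibitors are gone.

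The support for all this is narrow, and green algae may gain no chloroplast advantage, so I'll compare against swabs on three pieces per species. I'll view SYTO9-stained surfaces before and after the wash if autofluorescence permits. Each extract goes into PCR neat, at 1:10 and at 1:100, and needs more cleanup if only the dilutions amplify. With so little DNA, I also need sequenced reagent blanks.

I'll choose by bacterial reads, the share of taxa found in all three replicates, and the chloroplast fraction, f. Then I'll order my desired bacterial depth divided by (1 − f), expecting Gracilaria to need the most. Recovery affects abundances, and without a mock community I cannot say which profile is truest.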